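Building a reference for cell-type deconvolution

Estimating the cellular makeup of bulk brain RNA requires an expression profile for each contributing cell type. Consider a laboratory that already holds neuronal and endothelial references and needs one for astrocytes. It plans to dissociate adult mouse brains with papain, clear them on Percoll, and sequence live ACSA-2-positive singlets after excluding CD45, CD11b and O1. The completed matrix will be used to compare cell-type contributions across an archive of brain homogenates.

Deconvolution treats every transcript in a reference as belonging to that cell type. If the astrocyte profile contains neuronal and vascular RNA, the model can assign some of those signals to astrocytes and distort all three estimates.

Collecting every ACSA-2-positive event creates just such a mixture. The intermediate-staining population carries both kinds of RNA through the viability, singlet and lineage gates. Although adult neurons seldom survive dissociation, an event need not be an intact cell to contribute reads.

The reference should therefore come from ACSA-2-high cells alone. Outline the high and intermediate populations, examine each by forward and side scatter, and let their contrasting distributions guide the cutoff. Verify it by qPCR against an inclusive sort and the starting suspension, raising it until Snap25, Syt1, Pecam1 and Tie1 are very low while Slc1a2 remains strong. Repeat that check on the sequenced profile before fitting the matrix.

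No general contamination percentage is established, so a broadly sorted reference cannot be repaired by subtracting a standard amount. The strict reference may underrepresent dim astrocytes and needs fresh validation for other ages or disease states.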